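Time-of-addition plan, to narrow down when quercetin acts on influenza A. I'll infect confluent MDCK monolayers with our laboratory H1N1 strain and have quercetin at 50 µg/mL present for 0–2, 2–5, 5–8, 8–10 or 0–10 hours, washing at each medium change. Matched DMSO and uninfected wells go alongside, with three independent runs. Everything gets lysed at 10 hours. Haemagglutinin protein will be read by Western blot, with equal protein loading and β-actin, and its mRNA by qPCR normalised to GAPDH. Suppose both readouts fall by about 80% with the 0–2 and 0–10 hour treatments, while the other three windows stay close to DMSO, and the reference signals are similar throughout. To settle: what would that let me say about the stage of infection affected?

Ten hours covers roughly one replication cycle. Attachment, endocytosis, fusion, uncoating and nuclear import fall mostly within the first two hours. Most transcription, genome replication and protein synthesis follow over the next several hours, with assembly and release towards the end. The 0–10 hour treatment shows the full effect, and the short windows show which part of the cycle accounts for it.

Quercetin at 50 µg/mL is about 165 µM, high enough to ask whether damaged cells are simply making less virus. If so, ten hours of exposure should do more harm than two, yet both give the same 80% fall. The 2–5 and 5–8 hour treatments are also longer than the first window and coincide with heavy viral synthesis, yet they do nothing. Damage would have to arise only in the first two hours, get no worse with another eight, and spare both β-actin and GAPDH. That is not a credible explanation for this pattern.

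Haemagglutinin mRNA and protein fall together, which places the block at or before viral RNA accumulation and leaves no need to invoke an effect on translation or protein stability. The inactive middle windows argue against inhibition of ongoing RNA synthesis. Since 0–2 hours reproduces the whole effect despite washout, the sensitive step has essentially been passed by the time the later treatments begin. These readouts measure material inside the cells, so they do not address budding or release, and the timing does not separate the individual early events.

The result would let me say that quercetin acts at an early stage of infection, within the first two hours, reducing subsequent haemagglutinin expression by about 80%. This is consistent with inhibition of entry, meaning attachment through to uncoating, or a step immediately afterwards, with no detectable effect on haemagglutinin production once infection is established.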